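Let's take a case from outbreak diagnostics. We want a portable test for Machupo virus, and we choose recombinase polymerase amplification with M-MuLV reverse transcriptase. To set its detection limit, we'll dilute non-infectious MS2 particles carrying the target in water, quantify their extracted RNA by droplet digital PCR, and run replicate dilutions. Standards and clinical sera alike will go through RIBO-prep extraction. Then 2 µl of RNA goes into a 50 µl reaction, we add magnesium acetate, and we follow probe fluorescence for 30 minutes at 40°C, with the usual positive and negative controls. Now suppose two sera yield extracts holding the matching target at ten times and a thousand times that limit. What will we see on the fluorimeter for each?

Let's start with what our detection limit means. We measured it on extracted RNA, and our two samples are also defined by what their extracts hold. Extraction losses are therefore already accounted for, and the same 2 µl delivers ten or a thousand times the limiting input. The target matches, so the question is whether serum brings along something that water doesn't.

One candidate is human nucleic acid. RIBO-prep precipitates DNA as well as RNA, and abundant background DNA can suppress RPA by competing for recombinase and binding proteins. But that generally takes something like hundreds of nanograms or more per reaction. Serum is largely cell-free, so we'd roughly expect a few nanograms or less in 2 µl of extract. Even a considerable rise during illness should leave us some room.

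The other candidate is carryover of protein, haem, guanidinium or alcohol. Our standards went through the same chemistry, although serum gives a dirtier pellet, so the effects won't cancel exactly. Still, we wash that pellet and dilute the extract 25-fold into a reaction that tolerates crude samples fairly well. To lose the weaker sample, we'd need about a tenfold drop in sensitivity. A small delay is much more plausible with properly washed and dried pellets.

So we should see both sera turn positive within the 30 minutes. The thousandfold sample should leave baseline first, roughly within 5 to 10 minutes, and climb steeply towards a plateau. The tenfold sample should follow, roughly at 10 to 20 minutes, perhaps with a shallower curve and lower final signal. The positive control should rise and the negative stay flat. We won't see a hundredfold difference in fluorescence, because the reaction saturates and onset time is only a rough guide to input.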